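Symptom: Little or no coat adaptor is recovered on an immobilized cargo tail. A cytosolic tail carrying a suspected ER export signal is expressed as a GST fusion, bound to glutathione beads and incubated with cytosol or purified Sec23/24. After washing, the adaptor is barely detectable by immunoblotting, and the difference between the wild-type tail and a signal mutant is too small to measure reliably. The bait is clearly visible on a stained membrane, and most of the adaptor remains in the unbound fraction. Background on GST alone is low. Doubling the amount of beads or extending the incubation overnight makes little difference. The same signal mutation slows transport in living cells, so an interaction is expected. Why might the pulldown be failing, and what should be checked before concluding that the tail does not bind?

The likeliest explanation is that the interaction is too weak to survive washing. Export signals typically bind Sec24 with affinities of tens of micromolar or weaker and dissociate within seconds, whereas in cells they are held by multiple contacts on a membrane. Extra beads and longer incubation cannot compensate for loss during the washes.

The causes to consider, in order, are these:

- The complex dissociates during washing. Low background leaves room to reduce this to one or two cold washes of a few seconds, or a single spin through a sucrose cushion. Load more bait per bead, use roughly 0.5 to 1 µM purified adaptor, and try 50 to 100 mM salt.
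- The tail is presented badly. Signals at the extreme C terminus need a free carboxylate, so check for added tags or vector residues. Others need a flexible linker or oligomerization, which a coiled coil can supply.
- The bait is clipped. Losing a few residues can remove the signal without visibly shifting the band, so check the intact mass.
- The adaptor is the wrong paralogue or is inactive. Test both Sec24A/B and Sec24C/D, with a known binding tail as a positive control.
- A partner is missing. Some tails need Sar1, so add the GTP-locked form with GTP. Others bind through a cargo receptor absent from both cytosol and purified coat.
- The buffer competes. Acetate binds the Sec24 B-site arginines that recognize carboxylates, so it may weaken binding of acidic or C-terminal signals that use this site. If your buffers or protein stocks contain acetate, compare with chloride at equal ionic strength.

The quickest test is to run the wild type, mutant and positive control with standard and minimal washing, loading the first wash too. Recovery only with minimal washing indicates fast dissociation. If the control fails under both conditions, suspect the adaptor or assay, and if only the control binds, examine the tail.

If pulldowns remain marginal, measure binding at equilibrium by fluorescence anisotropy, or use flotation of tail-bearing liposomes with Sar1 and Sec23/24. A negative pulldown alone does not exclude binding, although slowed transport does not prove direct contact either.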